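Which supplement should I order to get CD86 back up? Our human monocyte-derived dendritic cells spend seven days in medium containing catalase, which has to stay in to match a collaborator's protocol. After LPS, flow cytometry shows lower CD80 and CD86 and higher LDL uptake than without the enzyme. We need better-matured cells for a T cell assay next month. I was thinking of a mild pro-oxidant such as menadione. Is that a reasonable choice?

Hold off, because you may need an antioxidant. Catalase removes peroxide outside the cells, but over several days they seem to respond by making more oxidant. The medium can lose roughly a third of its H₂O₂ while the cells become around one and a half times as bright with an oxidant probe. A pro-oxidant could push them further the wrong way. This rests on little evidence, so settle it in a pilot.

1. Check that supernatant H₂O₂ falls, using Amplex UltraRed plus peroxidase. This is your test of whether catalase works.
2. Run CellROX on cells from the same wells. Subtract each condition's unstained median from its stained median, then divide catalase by control, donor by donor. Do this early as well as on day seven, as LDL uptake may move within a day.
3. Set up the six conditions that will choose your supplement: vehicle, DPI and MitoQ, each with and without catalase. Try 10 µM DPI, an NADPH oxidase inhibitor, and 20 nM MitoQ, a mitochondrial antioxidant, then titrate to reduce the signal while preserving viability. If they undo catalase's effect, raised intracellular oxidants are implicated and MitoQ is a sensible candidate. If they reproduce or worsen it, your oxidant-shortage idea gains support.
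4. Look for feedback by blocking LDL uptake and repeating CellROX. Antibodies against LRP1 or the LDL receptor may also lift CD80/CD86. Titrate them with and without catalase, since 10–15 µg/mL can lower both markers in untreated cells.
5. Confirm that scavenging is responsible. Glutathione peroxidase should impair maturation too, though probably less. Include inactivated catalase and check your stock for endotoxin.

Even a clean rescue will not identify the oxidant or where it comes from. CellROX is not an H₂O₂-specific probe, and DPI inhibits mitochondrial flavoproteins as well. Recheck the direction if you move to short exposures, permeable scavengers or different cells.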